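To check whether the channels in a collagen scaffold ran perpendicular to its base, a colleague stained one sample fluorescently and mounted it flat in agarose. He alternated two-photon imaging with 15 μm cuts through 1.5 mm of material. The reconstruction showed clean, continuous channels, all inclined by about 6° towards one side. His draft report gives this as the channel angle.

The angle is not yet established. Imperceptible shifts between planes can add up along one axis to a few hundred microns, enough to explain this inclination. That figure comes from one microscope, so he needs to check his own.

He should embed another piece with 90 μm fluorescent agarose spheres and locate their centres in every plane. Slices of a sphere are concentric, so centre movement exposes misalignment, whereas channel movement is ambiguous. He should fit every plane's offset simultaneously from those movements, subtract the offsets, and remeasure once beads excluded from the fit stand upright.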